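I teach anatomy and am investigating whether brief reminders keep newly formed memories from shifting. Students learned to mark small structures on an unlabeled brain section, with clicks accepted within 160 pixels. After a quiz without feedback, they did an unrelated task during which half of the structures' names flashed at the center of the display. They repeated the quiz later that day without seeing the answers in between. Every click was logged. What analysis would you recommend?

Compare each student's later click with that student's earlier click, and keep the answer key for a separate accuracy score. Your wide acceptance zone let students learn personal, slightly misplaced versions of the anatomy. A flashed name offers no correction, so any memory it strengthens is probably that version.

Marking against the key alone can miss this. Clicking 50 pixels left of a structure and later 50 pixels right earns the same marks as clicking the left-hand spot twice. No adjustment for the first mark can distinguish those cases.

Start by setting aside likely guesses, which cannot serve as reference points. One rule drops first-quiz errors more than two standard deviations above the student's average. Among the structures left, match reminded and unreminded sets on first-quiz error.

Next, label the first click (x1, y1), the later click (x2, y2) and the keyed position (xs, ys). Specify beforehand that drift, sqrt((x2 − x1)² + (y2 − y1)²), is the main outcome and that error, sqrt((x2 − xs)² + (y2 − ys)²), is secondary.

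Then check, ignoring condition, that average drift falls below average error for most students. Should that fail, their first misses may be largely noise, and you should choose error before looking at the reminder effect.

If the check passes, take unreminded minus reminded mean drift for every student and test whether the class average differs from zero. A positive difference indicates steadier memories after reminders.

Finally, assess how much random clicking contributes. Model the later clicks as a two-dimensional Gaussian centered on the reference point, mixed with a uniform density of 1/clickable area, combining students if data are sparse. Classify clicks as remembered where the Gaussian component is more probable. Compare remembered rates across conditions, using first the earlier click and then the keyed position as the reference.

Support for drift being more sensitive is preliminary, so present both outcomes. If you later ask whether reminders produce correct anatomy, make error primary.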